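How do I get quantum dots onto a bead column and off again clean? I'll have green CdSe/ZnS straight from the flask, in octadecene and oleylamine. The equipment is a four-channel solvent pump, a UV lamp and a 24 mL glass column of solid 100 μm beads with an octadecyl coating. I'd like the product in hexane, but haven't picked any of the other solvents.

Best answer: Your product has to stand still on a smooth surface while its impurities flow away. It is tempting to arrange that by precipitation, but particles that stick to each other won't necessarily stick to anything else. A separate liquid that wets the surface can anchor them, provided that the flowing solvent leaves it undissolved.

You already have such a liquid in the octadecene. If you reach for ethanol, the customary antisolvent, you thin that oil and get loose agglomerates, so product goes to waste. Acetone and isopropanol probably do likewise.

Make two liquid phases on purpose by loading with methanol. First shake a little crude with beads and methanol under your lamp, and look for glowing, coated beads without flocs or floating droplets. Then find the volume that clears 99.5% of a dye pulse from the column, called VE.

Condition with methanol, and feed in 2 mL of crude along with methanol at no more than 10 mL/min. Wash with about 2 VE of methanol, followed by about 0.5 VE of ethanol, which extracts oil and ligands more strongly. Cut that wash short if the outlet glows, then switch to hexane and collect the fluorescent fraction.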